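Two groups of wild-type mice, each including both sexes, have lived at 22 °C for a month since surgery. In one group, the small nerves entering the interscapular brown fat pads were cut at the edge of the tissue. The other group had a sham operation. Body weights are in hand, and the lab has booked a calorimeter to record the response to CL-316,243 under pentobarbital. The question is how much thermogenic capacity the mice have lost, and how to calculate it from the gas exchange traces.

Start with what produces the trace. Before injection, energy expenditure (EE) in a warm, motionless mouse is its resting metabolism, R. CL stimulates adipocyte β3 receptors directly, so cut nerves do not block it. Let C be the extra expenditure the fat can produce, and D the extra expenditure that oxygen delivery can support. As a simplified model:

`EE after CL ≈ R + min(C, D)`

Subtracting baseline therefore estimates C, provided delivery keeps up.

That condition can fail after body-wide sympathetic loss. Pentobarbital depresses the heart and lungs, and such mice probably cannot compensate, so they need to be measured awake. Here, however, the cuts were made at the fat pads. The nerves serving the heart and the general circulation are intact, leaving no reason for anesthesia to lower D selectively. Pentobarbital is appropriate, and it keeps movement and handling noise out of the equation.

The procedure follows from the terms.

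1. Weigh each mouse, since size affects expenditure, and give pentobarbital according to the approved protocol.
2. Place it in a chamber at 33 °C, so that cold-driven thermogenesis contributes little to R.
3. Record until the trace is stable, and average that stretch to estimate R.
4. Inject CL at 1 mg/kg subcutaneously and record through the plateau, monitoring breathing and anesthetic depth.
5. Using one plateau window for everyone, calculate `induced EE = mean plateau EE − R`.
6. Fit `induced EE ~ surgery * sex + body mass`, and compare denervated with sham mice within each sex.

The adjusted difference estimates the loss of CL-responsive capacity in the whole animal. Expect a real tissue difference, because at 22 °C nerve activity keeps the sham pads recruited. Other depots remain innervated and may partly compensate, so measure interscapular pad mass, UCP1, respiratory chain proteins, and cell respiration to describe the local loss.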